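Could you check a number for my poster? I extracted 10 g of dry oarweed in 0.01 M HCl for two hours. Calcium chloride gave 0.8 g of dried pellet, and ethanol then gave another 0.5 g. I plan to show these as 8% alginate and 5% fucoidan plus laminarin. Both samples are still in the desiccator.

Neither label is safe yet. After such mild extraction, the calcium pellet can be mostly other material, with fucose exceeding mannuronic acid, while some alginate ends up in the ethanol pellet. Limited evidence suggests your 8% could be severalfold, even tenfold, too high.

Wash, dry and reweigh both. Hydrolyse portions alongside an alginate standard, then measure fucose, glucose, and mannuronic and guluronic acids by anion-exchange chromatography. Add the two acids' mass fractions, corrected for standard recovery. Percentage yield is 100 × that sum × 0.907 × pellet grams ÷ 10. Label each pellet by what you find.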